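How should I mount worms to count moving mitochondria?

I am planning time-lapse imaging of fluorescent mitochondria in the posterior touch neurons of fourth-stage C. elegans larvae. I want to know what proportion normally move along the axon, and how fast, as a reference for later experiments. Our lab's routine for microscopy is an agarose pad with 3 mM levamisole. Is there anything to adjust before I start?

Leave out the levamisole and hold the larvae under a flexible polydimethylsiloxane (PDMS) membrane in a microfluidic device. In these neurons at this stage, 3 mM levamisole roughly doubles the proportion of mitochondria that move compared with membrane restraint alone. It does so even within the same device, so your routine would build a drug effect into your reference.

Mean anterograde speed is also about a quarter lower on levamisole pads. Either the drug or the different mount could be responsible for that, with the drug the likelier of the two.

Trap at a fixed pressure, such as 14 psi, and use one axonal region and movement threshold throughout. Check in every group that jitter stays under the threshold and that small, dim movers are equally visible. For each worm, divide moving mitochondria by total mitochondria, and report speed in each direction separately.

Call the result a drug-free restrained baseline, since levamisole could be either adding movement or restoring movement lost to compression. Use that same restraint for every later comparison.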